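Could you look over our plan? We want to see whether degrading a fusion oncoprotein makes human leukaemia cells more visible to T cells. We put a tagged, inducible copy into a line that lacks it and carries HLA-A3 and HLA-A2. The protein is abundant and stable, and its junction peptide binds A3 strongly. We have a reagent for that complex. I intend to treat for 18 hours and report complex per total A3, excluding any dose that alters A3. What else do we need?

Please drop both the ratio and the exclusion rule. They assume that A3 stays constant while its cargo changes. Yet A3 needs peptide to get out of the endoplasmic reticulum efficiently and stay folded, and good peptides seem to be in short supply. Your degrader will break down many hours of accumulated protein at once, which could raise total A3. You might exclude your best doses, and the ratio would understate induction by A3's own fold increase.

Here is what I would do.

First, use A2 as your negative control, provided it doesn't bind the junction peptide. Measure the oncoprotein, the complex, A3 and A2, with antibodies that distinguish the allotypes.

Second, compare degrader with vehicle in your line and its parent. Include an untagged version, whose protein level and presentation should be unaffected.

Third, replace the single endpoint with a series from half an hour to a day. Presentation may peak at about two hours and be fading by 18.

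Fourth, subtract the signal of stained parental cells from your complex readings. Report 100 × (1 − untreated/treated) as the percentage that depends on degrader, with A3 and A2 shown alongside.

Fifth, read the pattern. If A3 alone climbs, and only where the protein is degradable, extra peptide supply is supported. If the parent responds, the compound has an antigen-independent effect. If both allotypes climb only in expressing cells, look for other epitopes or for consequences of removing the oncoprotein.

Finally, distinguish stored from newly made antigen. Wash out the inducer, verify that the transcript has dropped, and then add degrader. Compare that with starting inducer and degrader together.

I can't promise A3 will rise. That evidence comes from a single mouse macrophage line, with the mechanism inferred, and your cells may already have ample peptide. This design lets you find out.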